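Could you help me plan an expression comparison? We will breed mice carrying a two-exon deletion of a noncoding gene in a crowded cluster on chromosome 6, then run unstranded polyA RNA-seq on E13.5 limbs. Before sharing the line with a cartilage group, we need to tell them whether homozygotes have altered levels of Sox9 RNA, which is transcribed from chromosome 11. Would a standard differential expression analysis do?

Sox9 is on a different chromosome from your deletion, so ordinary gene counts will do the job. Deletions like yours need extra scrutiny when the gene of interest is nearby. In mouse embryos lacking two Hotair exons, for example, an extended transcript reaches the adjacent Hoxc11, and count tables conceal it. No polymerase can run from chromosome 6 onto chromosome 11, and you are asking only what the allele does. Your unstranded libraries are suitable.

1. Cross heterozygotes and compare homozygous mutants with wild-type littermates. Use several litters, balance the sexes and treat each embryo as one replicate.

2. Control the background, including DNA linked to the deletion. If the allele was made in another strain, its flanking sequence will travel with it even among littermates. In that case, use controls carrying the corresponding region from that strain.

3. Stage the embryos by morphology and cut the same limb at the same landmark. Give this the most care. Sox9 expression varies as cartilage develops, so a slightly younger limb or a different cut can produce a difference unrelated to genotype.

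4. Extract RNA and prepare libraries with both genotypes represented in every batch.

5. Align the reads and count them per gene. Verify that the deleted exons have signal in controls and none in homozygotes, provided the noncoding gene is normally expressed in limbs. Confirm genotypes by PCR as well.

6. Analyze the full table of raw counts in DESeq2 or edgeR, with litter, sex and genotype in the design. Read off the Sox9 fold change and its statistical uncertainty.

Send the cartilage group that estimate as the effect of this deletion allele on Sox9 RNA in E13.5 limbs.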